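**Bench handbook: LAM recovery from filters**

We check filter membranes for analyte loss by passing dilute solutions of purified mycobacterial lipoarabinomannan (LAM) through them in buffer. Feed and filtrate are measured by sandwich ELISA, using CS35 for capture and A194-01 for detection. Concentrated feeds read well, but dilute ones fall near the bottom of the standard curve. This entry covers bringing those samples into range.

The usual practice is to assay LAM intact, but its succinate and other esters probably conceal many arabinan epitopes.

1. After filtration, bring feed samples, filtrates and standards to 0.25 N NaOH, initially for two hours at 37 °C, to hydrolyze the esters.
2. Neutralize and desalt to protect the antibodies.
3. Retain antibody capture, because the accompanying lipid loss penalizes direct coating.
4. Extend the standards downward, because saturation should arrive around eight to ten times lower.
5. Verify the gain and recovery with known dilute samples, since trace-level processing is unvalidated.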